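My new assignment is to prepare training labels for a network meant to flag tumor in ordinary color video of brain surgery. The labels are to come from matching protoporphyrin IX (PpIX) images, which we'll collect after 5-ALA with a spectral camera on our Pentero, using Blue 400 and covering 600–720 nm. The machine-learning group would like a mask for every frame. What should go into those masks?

Whatever I get wrong, the network will learn. If I threshold at one concentration, I ignore how sharply blood raises the detection limit, and my labels may partly encode bleeding, which color video shows very well.

The fit comes first, though. With this illumination the background sometimes gains toward long wavelengths, opposite to autofluorescence. An all-nonnegative solver with only decaying background shapes couldn't follow it, and would likely push faint tumor into the wrong class. My components will be PpIX with amplitude a, the photoproducts, a constant, and (λ − 660)/60 with a coefficient that can go above or below zero.

Those columns make up A. Each pixel's residual variance s² then gives me s²(AᵀA)⁻¹, and hence a 99.99% half-width h on a. A pixel is positive when a exceeds h.

I can't call everything else normal, since close to the limit this rule misses about half the pixels holding PpIX. I'll deliver masks marked "PpIX detected" and "undetermined," and take negative examples from tissue confirmed tumor-free by histology.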